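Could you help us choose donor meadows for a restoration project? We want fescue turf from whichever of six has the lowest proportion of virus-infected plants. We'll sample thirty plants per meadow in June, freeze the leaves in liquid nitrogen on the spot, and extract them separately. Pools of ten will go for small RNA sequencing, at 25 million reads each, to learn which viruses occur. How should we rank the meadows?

Most people would worry about RNA decaying in transit, but freezing on the spot takes care of that. I'd look instead at the data you'll be tempted to rank by, which record a response to the thing you want counted. Whenever a signal needs a further process, real positives that lack it go unseen. Some enzymes that activate amino acids look dead in an isotope exchange assay, probably because it requires them to run backwards as well as forwards.

Your further process is the plant's silencing machinery, which cuts viral RNA into the fragments you sequence. Infection will tend to be underestimated, and you could dig your turf from a heavily infected meadow.

A deep library can look negative even when most of its plants are RT-PCR positive, possibly because silencing is weak in persistent infections. A strong library from another pool therefore gives you no detection limit. Save part of every extract, and list candidate viruses from all the libraries and earlier local surveys. Test every pool for every candidate by RT-PCR, including those negative by sequencing, with controls and sequenced products. Then test each plant in the RT-PCR-positive pools, and rank meadows by positives over plants tested, with binomial intervals.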